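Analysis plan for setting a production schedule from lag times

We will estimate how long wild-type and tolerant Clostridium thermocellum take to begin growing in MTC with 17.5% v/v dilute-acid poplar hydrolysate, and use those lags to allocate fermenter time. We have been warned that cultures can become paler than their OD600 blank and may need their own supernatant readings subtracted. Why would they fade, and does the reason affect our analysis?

Both strains can fade this medium below the blank, which can inflate apparent lags. The evidence is negative readings and visual impressions, not measured color. The cause is unsettled: cells may degrade colored compounds, or pH or redox differences may recolor hydrolysate or resazurin. Subtraction, though untested here, applies either way.

We will read whole samples and their promptly spun, air-protected supernatants against water from time zero, blanks included. Clearly rising curves keep the ordinary blank. Where early readings are negative, or flat with supernatants lighter than the blank's, we will schedule from whole-minus-supernatant curves confirmed by cell counts.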